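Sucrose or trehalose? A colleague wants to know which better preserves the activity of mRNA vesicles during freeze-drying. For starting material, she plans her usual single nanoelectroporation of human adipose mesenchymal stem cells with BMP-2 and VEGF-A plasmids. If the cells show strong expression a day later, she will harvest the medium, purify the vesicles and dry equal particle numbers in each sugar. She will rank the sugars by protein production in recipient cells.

The harvest needs changing, because ranking the sugars requires a good signal before drying. Vesicles from these cells carry the most mRNA at about 8 h, after which their cargo drops sharply. The cells keep expressing strongly past a day, and particle release peaks after the cargo does, so her expression check would pass while late, poorly loaded vesicles weakened every aliquot. She should collect from the moment of poration, stop at 16 h, and divide that purified pool among sucrose, trehalose and an undried reference.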